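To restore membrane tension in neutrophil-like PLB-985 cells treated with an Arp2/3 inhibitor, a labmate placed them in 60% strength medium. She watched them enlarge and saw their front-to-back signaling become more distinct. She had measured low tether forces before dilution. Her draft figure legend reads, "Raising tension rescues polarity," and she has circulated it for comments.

Images like hers arise as water enters and surface wrinkles open, which can happen without any lasting tension increase. Her dilution demands at most about 40% more area, against a reserve near 100%. She should expect unchanged force even from this low baseline, and the rescue does not show otherwise.

Because results elsewhere are mixed, she should check by measuring each cell's tether force before and after dilution, with isotonic controls and enough pairs to detect a worthwhile difference. Unless force rises, the legend should read, "Hypotonic treatment improves polarity."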